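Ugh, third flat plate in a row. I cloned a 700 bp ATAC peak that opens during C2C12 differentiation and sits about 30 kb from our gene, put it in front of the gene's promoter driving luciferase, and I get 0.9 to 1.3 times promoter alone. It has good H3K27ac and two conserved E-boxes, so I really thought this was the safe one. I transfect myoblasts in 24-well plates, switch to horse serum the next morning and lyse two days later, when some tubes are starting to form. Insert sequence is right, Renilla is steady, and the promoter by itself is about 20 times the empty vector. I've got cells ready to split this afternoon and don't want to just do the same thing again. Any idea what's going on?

My best bet is that you're lysing too early. With tubes just appearing, many transfected cells may not have switched the enhancer on.

1. Seed today for lysis on differentiation days 0, 2, 4 and 6, switching near confluence, with promoter-only wells at each point. Include a myogenin or muscle creatine kinase reporter if available. If that stays flat too, try lower-passage cells.
2. In spare wells, cotransfect MyoD with each construct. An enhancer-specific rise would show that the fragment can work and point to timing.
3. If the positive control rises but yours doesn't, try a minimal promoter, since yours may mask it, and a 1.5 to 2 kb fragment.

If everything stays flat, use CRISPRi on the endogenous peak, since some enhancers need their native chromatin or regulate another gene. If your gene has alternative 3′ UTRs, also retest both constructs with its proximal polyadenylation site replacing the vector's. Some enhancers may improve cleavage at weak sites, which the usual strong SV40 site hides.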